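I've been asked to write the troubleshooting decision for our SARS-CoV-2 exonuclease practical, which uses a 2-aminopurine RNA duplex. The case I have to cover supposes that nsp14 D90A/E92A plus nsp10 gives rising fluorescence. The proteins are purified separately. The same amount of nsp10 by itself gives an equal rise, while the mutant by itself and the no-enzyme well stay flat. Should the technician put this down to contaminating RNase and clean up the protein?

When would blaming RNase be a mistake? It would be premature if the rise needed both subunits. At least one D90A/E92A preparation behaves that way on this reporter, although other groups find no activity by FRET or on gels, so each batch needs its own check.

Here, though, nsp10 alone produces the whole signal. That well contains no added nsp14, and nsp10 is not a nuclease. Adding the mutant contributes nothing further, so there is no extra activity to explain. The flat blank clears the buffer and substrate, and the flat mutant-only well points away from that stock. Contamination of the nsp10 is the right reading, and ordinary cleanup is the right response.

These are the steps I'll give the technician.

1. Set aside the nsp10 stock and keep the mutant.
2. Repurify nsp10 with clean equipment and RNase-free buffers.
3. Prepare about 10 µM reporter duplex in 25 mM HEPES pH 7.5, 2 mM MgCl2, 1 mM TCEP, 10 mM KCl and 50 mM NaCl.
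4. Set up a blank, each subunit alone, the mutant mixture and the wild-type mixture. Use 0.1 µM nsp14 and 1 µM nsp10 wherever they appear, premixing pairs on ice for 5 minutes.
5. Record at 30°C with excitation at 310 nm and emission at 380 nm, continuing well after wild type plateaus.
6. Accept the new nsp10 when it follows the flat blank on its own and still supports wild-type activity.

I don't need to commission fresh mutant from dedicated equipment for this case. That would address wild-type carryover in the mutant stock, which cannot explain a rise in a well that never received that stock. My instruction will be to treat the signal as contaminating RNase and repurify the nsp10 before the practical.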